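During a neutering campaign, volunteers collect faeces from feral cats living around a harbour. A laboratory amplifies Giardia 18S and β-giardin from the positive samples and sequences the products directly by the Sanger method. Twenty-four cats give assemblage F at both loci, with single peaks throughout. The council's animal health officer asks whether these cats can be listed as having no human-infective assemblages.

Each trace arises from repeated copying of whatever templates the stool supplied. Suppose it supplies F₀ copies of F and B₀ of B, multiplied per cycle by factors f and b. After n cycles of idealised amplification,

B/F = (B₀/F₀) × (b/f)ⁿ.

For illustration, equal starting amounts with b/f = 0.9 give a ratio of about 0.025 after 35 cycles. That is too little B to notice in a Sanger trace.

A second locus with b below f hides B again, and 18S and β-giardin often do share this weakness. Pure F and a mixture then predict identical observations, so all twenty-four cats must be listed as undetermined.

Separating those possibilities requires a reaction in which B competes well. Run glutamate dehydrogenase on every sample, supplemented if needed by assemblage-specific PCRs. Actual preferences are thinly documented, so test the panel on known blends of F with A and with B.

Since any one locus can lose an assemblage, combine all findings without voting. Reliable A or B means "yes". "None detected" requires successful assays covering both, and anything less remains undetermined. The positive fraction is consequently a minimum, to be reported with the number unresolved.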